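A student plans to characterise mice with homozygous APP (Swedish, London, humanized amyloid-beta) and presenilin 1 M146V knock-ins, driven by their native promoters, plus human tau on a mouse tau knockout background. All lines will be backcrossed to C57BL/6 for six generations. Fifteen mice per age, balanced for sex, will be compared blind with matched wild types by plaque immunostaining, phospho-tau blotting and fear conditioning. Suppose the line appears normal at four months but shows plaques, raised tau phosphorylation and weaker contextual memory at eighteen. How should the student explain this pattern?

Let's put the timescales side by side. Soluble amyloid-beta turns over in roughly hours, whereas these mice have lived about 3,000 hours at four months and 13,000 at eighteen. Nearly everything made is cleared. The Swedish mutation raises production, while London and M146V favour the aggregation-prone 42-residue form. Seeds form rarely, but once present they capture peptide in competition with clearance and grow. We therefore expect a long quiet period followed by accelerating deposition.

Could the engineering have changed APP or presenilin amounts enough to explain this instead? Conventional APP transgenics often carry roughly five to ten times the normal amount. Here we have two copies of each gene under native control, so expression should be near normal. A shift of a few tens of percent might move the onset, but mice do not ordinarily form plaques even when they overexpress their own APP. Abnormal amounts are an unlikely explanation, and a blot would readily check them.

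Tau needs a little more care, because its sequence, isoforms and possibly amount differ from wild type. Twice as much tau could double a phospho-tau band, so we should normalise to total tau. A fixed difference in amount or antibody recognition should already show at four months, however, so it does not explain a late rise. Human tau could still contribute its own age-dependent pathology, which limits how much we assign to amyloid.

The student should explain the pattern as progressive, age-dependent Alzheimer-like pathology arising from the combined genotype without requiring APP or presenilin overexpression. Four months precedes detectable disease, and by eighteen months amyloid has accumulated, tau phosphorylation has risen and contextual memory has weakened, consistent with hippocampal dysfunction. Amyloid driving the tau and memory changes is a reasonable hypothesis, but establishing that would require the human-tau-only and APP/presenilin-only lines alongside.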